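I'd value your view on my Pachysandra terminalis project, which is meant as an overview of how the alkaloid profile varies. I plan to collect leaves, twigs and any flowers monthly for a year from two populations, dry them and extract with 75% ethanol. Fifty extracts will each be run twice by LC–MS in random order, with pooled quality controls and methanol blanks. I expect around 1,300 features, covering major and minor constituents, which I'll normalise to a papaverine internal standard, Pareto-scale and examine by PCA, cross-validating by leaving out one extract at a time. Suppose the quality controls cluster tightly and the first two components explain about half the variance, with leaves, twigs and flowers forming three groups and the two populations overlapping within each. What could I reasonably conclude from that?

Let's start with whether the instrument could have drawn these groups. We have randomised injections and tightly clustered quality controls, so drift is an unlikely cause. Organs can differ in ion suppression, which one papaverine standard won't fully correct, but that chiefly limits concentration comparisons. It would need to be large and organ-specific to create three groups, and we can check the raw papaverine areas for signs of it.

Next, we ask what the plot leaves out. Pareto scaling still gives intense features more weight, and half the variance lies beyond these two components. A population difference in minor alkaloids, or a seasonal trend, could sit there. That would matter if we claimed the populations were chemically identical, but it doesn't undermine an overview of the main variation. For 1,300 features, half the variance in two components is a substantial summary.

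So we can reasonably conclude that plant organ is the dominant source of variation in the measured profile, that the organ differences persist across the months sampled, and that both populations share this pattern, with any difference between them being smaller. We would then inspect the loadings to confirm which alkaloids distinguish the organs, remembering that flowers represent only their flowering months.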